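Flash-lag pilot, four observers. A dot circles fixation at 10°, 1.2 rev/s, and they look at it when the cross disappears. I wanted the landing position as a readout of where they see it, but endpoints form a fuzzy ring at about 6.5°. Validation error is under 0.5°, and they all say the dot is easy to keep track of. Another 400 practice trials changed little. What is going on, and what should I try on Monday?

Most likely the dot is too fast for accurate saccades. People can track attentively up to about 2 rev/s, but saccades fall short at much lower speeds, and a 6.5° ring is about what I'd expect at your 75°/s. The cause is uncertain but seems to involve saccade programming, so don't read the undershoot as perceived position. More practice is unlikely to help.

On Monday, run 40 trials each with the dot stationary and at 0.15, 0.3, 0.6 and 1.2 rev/s, then plot landing radius against speed. Blank the dot at saccade onset to limit adaptation, and keep short saccades in the analysis. Expect about 9 to 9.5° when stationary. If the radius shrinks with speed, use the fastest speed that keeps it above about 8.5°, probably near 20°/s, or 0.3 rev/s. The limit seems to follow linear speed, so start from 20/(2πR) rev/s at another radius R and recheck. If stationary landings also fall at 6.5°, check your conversion from pixels to degrees, which validation doesn't test.

Beforehand, inspect some existing traces. Latencies under 100 ms suggest anticipation, so jitter the cross offset and starting phase. A quick second saccade out to the path means they are getting there in two steps. Also plot landing angle relative to the dot at saccade onset, though at this speed expect wide scatter and lags that differ between observers.

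If you need 1.2 rev/s, keep them fixating and have them judge whether the dot was ahead of or behind a flash, with a staircase on the offset. I'd include that anyway, because even at slow speeds saccades needn't land where the dot is seen.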